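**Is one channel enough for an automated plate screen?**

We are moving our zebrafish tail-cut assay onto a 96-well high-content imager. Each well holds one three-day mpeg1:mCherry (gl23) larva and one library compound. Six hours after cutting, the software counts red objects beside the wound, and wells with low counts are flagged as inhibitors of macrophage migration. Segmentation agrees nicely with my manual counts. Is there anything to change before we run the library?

Yes, breed mpx:GFP (i114) into your screening fish and collect green as well. Some neutrophils are red in gl23, so you and the software are including the same wrong cells. At this timepoint they can supply around a quarter of the red objects, enough for a compound that stops only neutrophils to become a false macrophage hit. Better segmentation cannot prevent that.

Have the imager take stacks through the tail, with single-transgenic siblings on the plate for thresholds and bleed-through. Within a fixed wound region, classify objects slice by slice as red-only (R), green-only (G), or filled with both colors inside one outline (D). Split overlapping cells, and leave red cells with green inclusions in R.

Rank macrophage hits on R, and use G + D as the neutrophil readout. Also export D/(R + G + D) for each treatment.

The size of this overlap rests on limited evidence and changes with lines and injury, so measure it on a pilot plate. Retest your best hits with a csf1r reporter, masking its pigment cells.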